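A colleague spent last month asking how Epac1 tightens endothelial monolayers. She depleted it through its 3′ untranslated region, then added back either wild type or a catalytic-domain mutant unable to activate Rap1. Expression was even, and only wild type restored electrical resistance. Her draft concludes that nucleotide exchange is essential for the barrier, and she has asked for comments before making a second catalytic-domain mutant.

A failed rescue reflects everything a substitution has damaged, including any changes in conformation or partner binding. Even expression excludes neither, and her proposed second mutant could carry the same damage.

Her effort would be better spent on the cAMP-binding domain. She should change one residue that directly contacts cAMP, avoiding the hinge and the interfaces between domains. She should also make the intact regulatory region without the catalytic region. All constructs then go into depleted cells at matched levels. For each, she should measure cAMP-stimulated Rap1 loading where endogenous Epac activity is absent, and ideally in her monolayers, and set it beside resistance.

Should an inactive variant restore the barrier, her conclusion would reverse despite the original failure. She would then need to exclude weak, local Rap1 activation, with fragment rescue in knockout cells offering stronger confirmation. Should everything fail, her interpretation would gain support short of proof. Any claim about lost partners would need co-immunoprecipitation.

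For now, the draft should read, "This mutant did not restore resistance, and dependence on exchange activity is unresolved."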